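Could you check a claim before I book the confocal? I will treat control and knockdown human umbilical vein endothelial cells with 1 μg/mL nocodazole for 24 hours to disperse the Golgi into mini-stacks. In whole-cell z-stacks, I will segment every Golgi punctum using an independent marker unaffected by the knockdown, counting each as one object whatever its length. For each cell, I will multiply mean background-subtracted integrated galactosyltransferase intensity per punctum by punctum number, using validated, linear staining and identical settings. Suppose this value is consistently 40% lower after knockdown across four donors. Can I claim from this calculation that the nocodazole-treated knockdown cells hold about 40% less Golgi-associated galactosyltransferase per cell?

The arithmetic is the first thing to settle. Mean integrated intensity per punctum, multiplied by the number of puncta in that same cell, is exactly the summed intensity of those puncta. If knockdown makes mini-stacks longer, or two neighbours are segmented as one, the count falls and the mean rises in compensation. Counting objects regardless of length would matter for a claim about enzyme per mini-stack, but it cancels from your total.

The mask could mislead you if it depended on galactosyltransferase, because dim objects would drop out as the signal fell. Your independent, unaffected marker removes that circularity. Whole-cell stacks cover differences in cell height and punctum position, while background subtraction, linear staining and identical settings make the sums comparable.

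Nocodazole does more than separate stacks. Over 24 hours it can arrest dividing cells, stress them and alter trafficking between the Golgi and the endoplasmic reticulum. The knockdown might interact with those effects, which would matter if you were extrapolating to untreated cells. However, both groups receive the drug and your claim is explicitly about treated cells. Similarly, enzyme relocated outside the Golgi would lower your value without lowering the cellular total, but you say Golgi-associated. Smaller cells might explain a lower amount per cell without making it untrue.

Finally, a consistent reduction across four donors is appropriate biological replication, with the donor as the unit of comparison.

Yes, you can claim that nocodazole-treated knockdown cells hold about 40% less Golgi-associated galactosyltransferase per cell than nocodazole-treated controls. I am confident that the calculation supports that wording, so book the confocal and proceed as planned.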